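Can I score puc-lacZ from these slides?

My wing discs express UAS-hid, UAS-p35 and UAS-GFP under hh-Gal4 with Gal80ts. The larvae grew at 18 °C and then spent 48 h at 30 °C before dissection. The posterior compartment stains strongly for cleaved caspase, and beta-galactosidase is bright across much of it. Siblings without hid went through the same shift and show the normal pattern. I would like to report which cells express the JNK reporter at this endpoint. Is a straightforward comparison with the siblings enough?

Yes, score the slides you have against the siblings. Image both groups with the same settings, outline the posterior compartment using GFP, and set the reporter baseline from matching regions of the control discs. Record beta-galactosidase, caspase staining and GFP separately, then summarize the results for each disc.

A long induction becomes a concern when cells are allowed to complete apoptosis. They lose puc-lacZ as death advances, which can make the response seem limited to survivors. In that setting you would start with about 6 h of induction and 6 h of recovery. Your cells also express p35, which blocks the execution of death. These undead cells keep expressing the reporter even though they stain for cleaved caspase, so that loss is not expected. Two days is also ample time for beta-galactosidase to accumulate, and you have no reason to repeat the experiment with a shorter shift.

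Describe the result as reporter expression in discs containing undead cells after 48 h of induction, and call the caspase-positive posterior cells undead in your legend.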